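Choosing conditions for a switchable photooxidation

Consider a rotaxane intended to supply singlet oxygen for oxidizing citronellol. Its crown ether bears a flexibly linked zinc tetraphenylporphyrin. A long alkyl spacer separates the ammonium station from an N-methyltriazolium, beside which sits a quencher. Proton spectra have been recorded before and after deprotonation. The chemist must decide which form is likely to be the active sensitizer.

The flexible connection lets the porphyrin reach the triazolium end while the crown still occupies the ammonium. An extended drawing suggests that this protonated form is far from the quencher and active. In fact, the dication is probably the more tightly folded and more strongly quenched form. Deprotonation loosens the fold, so moving the ring toward the quencher can increase singlet oxygen production.

First confirm shuttling from the triazolium C–H (about +1.5 ppm), its neighboring CH₂ (+0.7 ppm) and the ammonium-flanking methylenes (−1.2 ppm). Then examine N–CH₃. Expect a downfield change near 0.6 ppm, opposite to that in porphyrin-free shuttles, consistent with the loss of porphyrin contact.

If this pattern holds, provisionally choose the deprotonated form, and measure singlet oxygen yields for both before running the oxidation. Activity may be modest, and a short spacer can leave both forms quenched. Because folding is inferred chiefly from calculations, check that the methyl reversal disappears in an analogue lacking the porphyrin.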